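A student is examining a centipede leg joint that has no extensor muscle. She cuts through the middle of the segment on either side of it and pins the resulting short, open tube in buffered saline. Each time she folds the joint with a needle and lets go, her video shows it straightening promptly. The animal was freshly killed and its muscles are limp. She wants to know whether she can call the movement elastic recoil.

A released joint is opened by the sum of two torques: M = M_elastic + P × dV/dθ. Here P is internal pressure above the bath, and dV/dθ is the volume gained per radian of opening.

In a whole detached leg, a narrow basal segment can trap hemolymph, so bending raises P and imitates a spring. Her preparation, however, is open on both sides of the joint. Displaced fluid escapes freely, making P effectively zero and leaving M = M_elastic. She can report elastic recoil, as she proposed.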